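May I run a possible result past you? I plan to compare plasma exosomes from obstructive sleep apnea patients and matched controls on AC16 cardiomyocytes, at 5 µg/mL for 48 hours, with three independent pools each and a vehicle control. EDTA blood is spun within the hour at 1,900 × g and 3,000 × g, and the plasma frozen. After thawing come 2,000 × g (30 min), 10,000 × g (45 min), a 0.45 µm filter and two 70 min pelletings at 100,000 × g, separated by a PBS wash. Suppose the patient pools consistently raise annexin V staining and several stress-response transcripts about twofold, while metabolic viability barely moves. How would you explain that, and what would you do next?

Let's follow the material from the blood tube. Platelets could shed vesicles or fragment on freezing, but we spin promptly and twice before freezing, so most are already gone. The later spins and filter remove debris and many large vesicles. With both groups handled alike, storage-generated material is an unlikely main explanation.

At 100,000 × g we collect small vesicles of several origins, together with some lipoproteins and protein aggregates. The wash removes most soluble protein and EDTA, but not all those passengers. This matters because sleep apnea can come with altered and oxidised lipoproteins. Still, we add only 5 µg/mL of total protein, whereas oxidised LDL typically needs roughly tens of µg/mL to injure cultured cells. Contaminants would need to be both abundant and unusually potent to explain everything. They limit how confidently we can name the carrier, and dosing by protein also means vesicle numbers may differ.

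Now we reach the cells. Vesicles carrying phosphatidylserine could stick to them and bind annexin V themselves. That might add some signal, but passive coating would not raise stress transcripts, so the two readouts together favour a cellular response. Nor does steady metabolic viability contradict them. If annexin-positive cells rise from, say, 5% to 10%, we lose at most about 5% of the metabolic signal, and early apoptotic cells still reduce the dye.

So our likeliest reading is that the patients' small-vesicle-enriched fraction causes mild stress, with early apoptosis in a minority of cells. Next we would confirm that with cleaved caspase-3 and a membrane-impermeant dye over a dose and time series. We would also purify the material by density gradient and size exclusion, follow CD9, CD63, ApoB and albumin, and test particle-matched doses alongside vesicle-depleted fractions. If the activity follows the vesicles, we have good grounds to investigate their cargo.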